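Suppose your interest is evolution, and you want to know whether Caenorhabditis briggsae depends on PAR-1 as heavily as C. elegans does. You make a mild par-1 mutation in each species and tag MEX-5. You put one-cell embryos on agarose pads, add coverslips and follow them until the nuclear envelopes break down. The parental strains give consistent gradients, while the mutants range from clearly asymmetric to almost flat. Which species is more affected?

Each of those numbers comes from an embryo that polarized either in its mother or partly under your coverslip. A normal zygote generally tolerates being squashed. A weakened one may respond unpredictably, so treating all the slides alike does not protect your comparison.

What should you do? Let the uterus house them through that early period. Dissect, mount immediately, and look in transmitted light. Ask whether the maternal pronucleus had already set off toward its partner when the glass came down. If so, keep the embryo, provided it hasn't passed envelope breakdown. If you just see two pronuclei sitting there, or you can't tell, reject it. Please don't wait for it to catch up. Dissect again, and hold every strain to this standard before viewing fluorescence.

Then measure background-subtracted anterior over posterior intensity at envelope breakdown. This advice comes from a single C. elegans mutant, so for briggsae it is only a cheap precaution. Check it by mounting some embryos early and some late, and comparing their averages and scatter.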